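A botanist might reasonably assume that spraying a missing hormone onto a plant replaces it. But Arabidopsis plants that are sterile for lack of jasmonate can remain sterile when sprayed with its active form. Possibly the compound never reaches the pollen-making organs inside closed buds.

Protein chemists encounter something similar. A quick acid treatment that works on several bacteria gives a much poorer inventory of Staphylococcus aureus proteins than smashing the cells with beads, perhaps because the wall partly withstands it. In each case, an apparent lack may reflect a failure of access.

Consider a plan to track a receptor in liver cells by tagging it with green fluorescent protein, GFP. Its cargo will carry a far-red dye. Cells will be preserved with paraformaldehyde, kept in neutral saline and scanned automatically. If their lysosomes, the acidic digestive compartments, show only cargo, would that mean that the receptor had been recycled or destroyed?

The lysosome's membrane corresponds to the bud or wall, and saline to the treatment left outside. Acid switches GFP's fluorescence off, so an unneutralized lysosome could conceal its receptor. Concealment does occur in preserved blood-vessel cells, although the evidence is slim and the acid explanation untested. Liver cells warrant a check.

Before accepting either fate, make the membranes permeable at neutral pH. Mark lysosomes beforehand with fixable dextran, then give half the preserved samples the mild detergent saponin, at 0.25 mg/mL in neutral buffered saline for 20 minutes. Photograph both halves identically. If the marked compartments turn green, the tag was there all along.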